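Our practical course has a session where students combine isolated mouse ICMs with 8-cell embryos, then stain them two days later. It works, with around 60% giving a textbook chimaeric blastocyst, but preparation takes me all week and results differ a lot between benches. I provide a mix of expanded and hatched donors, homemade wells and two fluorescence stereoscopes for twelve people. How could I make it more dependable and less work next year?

The biggest gain will probably come from using one donor stage. Hatched blastocysts tend to have primitive endoderm on one face of the ICM, which is enclosed poorly unless that face touches the host, so benches given those start at a disadvantage. Use E3.5 blastocysts still in their zonae, with the cavity filling about half to two thirds of the embryo, and distribute them randomly. Their ICMs need no orienting. Your 60% is already respectable for students, and any records of donor stage by bench would test this explanation.

To shorten your week, vitrify 8-cell embryos in bench-sized batches during a quiet period, or buy them frozen. Warm fluorescent donors about a day ahead, selecting by morphology, and hosts two or three hours before class. Allow about 30% extra and rehearse once to fix the timing. If freezing isn't practical, two sets of matings a day apart let you collect everything on the same morning. Do the immunosurgery yourself in one batch, using tested, single-use aliquots of antiserum and complement.

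Uneven wells are the next suspect, since pairs that don't touch won't aggregate. Make them all with one aggregation needle, or buy embryo microwell dishes if the budget allows, and equilibrate them overnight with KSOM under oil. Give each pair of students six to eight aggregates to make, with pre-pulled pipettes and a few spare embryos for practice. I'd remove the zonae for them, because overexposure to acid Tyrode's is an easy mistake. Keep dishes out for under ten minutes, and have a demonstrator confirm contact at the incubator.

Two fluorescence stereoscopes are enough if assembly happens under ordinary dissecting scopes, where ICMs and hosts are easy to distinguish. Book ten-minute fluorescence slots for scoring. If those two are your only scopes, rotate three pairs through each.

Finally, keep a fixed, stained set from your rehearsal so everyone has something to analyse, and pool the class results. With only eight aggregates per bench, anything from three to seven successes is ordinary chance.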